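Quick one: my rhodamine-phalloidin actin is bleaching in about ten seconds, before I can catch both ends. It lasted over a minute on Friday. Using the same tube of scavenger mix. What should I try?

Make fresh scavenger mix, since that tube has most likely gone off since Friday. Assuming it's glucose oxidase and catalase, the enzymes lose activity with storage and repeated thawing. If glucose is already in the tube, the mix has also been using it up and turning acidic.

Use new aliquots or powder, aiming for final concentrations of about 3 mg/mL glucose, 0.1 mg/mL glucose oxidase, 0.02 mg/mL catalase and 10 to 20 mM fresh DTT. Spin the enzyme stock for a minute to remove aggregates, add it to degassed buffer just before loading, and seal the chamber with vacuum grease. Give it two or three minutes in the dark to consume the oxygen, then time the bleaching at Friday's illumination settings. If you're back to a minute, carry on.

If it's still fast, check these in order:

- The buffer may be missing glucose or have oxidized DTT, which new enzymes won't rescue. Remake it from fresh stocks and check the pH.
- The excitation may be brighter, especially on a shared microscope. Look for a moved neutral density filter or a changed power setting.
- Air may be getting in. If bleaching is worse near bubbles or the chamber ends, make a new chamber and work near its center.
- The trap light may be contributing. If filaments fade quickly only near the traps, lower the trapping power while you assemble the dumbbell.

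If the filaments look dim from the very first frame, suspect the actin instead. Phalloidin slowly comes off after dilution, so make a new working dilution from the concentrated labeled stock, and relabel if that is dim too.

You can also buy time by catching both beads in bright field first, then hunting for actin with the excitation turned down and the camera gain up. Once it's working, freeze single-use enzyme aliquots without glucose and thaw a new one each day.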